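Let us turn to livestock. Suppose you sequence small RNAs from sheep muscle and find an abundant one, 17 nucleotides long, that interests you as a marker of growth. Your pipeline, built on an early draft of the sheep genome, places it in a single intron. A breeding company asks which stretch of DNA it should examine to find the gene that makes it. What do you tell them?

Start by asking how much that match is worth. A sequence of length L has roughly 2G/4^L chance matches in G bases. For a mammalian genome, that is about 0.4 at 17 nucleotides, compared with 0.0004 at 22. Your intron could easily be a coincidence. It may also look unique only because draft assemblies leave out most ribosomal DNA. Human miR-1275 has this ambiguity, matching both chromosome 6 and transcribed ribosomal repeats.

So take the mature sequence alone and search the most complete sheep assembly available, making sure it includes a whole ribosomal repeat with its spacer. Realign your raw reads, keeping multimappers and switching off ribosomal filters. Then look for precursor or nascent reads on the correct strand that extend into sequence specific to one candidate.

Remember that a busy locus need not make the mature RNA. To test the intron, delete its hairpin in cultured sheep cells, confirm by sequencing, and compare mature RNA with unedited cells. Even the human findings differ among labs, so check in sheep before sending the company any coordinates.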